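Two methylation assays on one CpG island can detect different patients

In methylation-specific PCR on low-input urine DNA for prostate cancer, assays on different regions and strands of one CpG island often detect substantially different patients. Some pairs are nearly redundant, but assuming that a second assay is redundant is unsafe, even after a rectal exam. Combining assays also usually adds positives among biopsy-negative men, although some of those men may have missed cancers.

Design forward- and reverse-strand assays on different regions of the island, with outer primers under 200 bp apart. Call the island positive when either amplifies, and keep the stronger signal. Compared with the more sensitive assay alone, expect to gain a few to about 25 percentage points of sensitivity and lose up to about 20 points of specificity, usually much less. The gain usually exceeds the loss for an individual island, though the benefit to a whole panel is unmeasured. A workable way to build a panel is to count each island once and set the number of positive islands required against your target specificity.

A possible explanation for the disagreement is sampling error, with parts of an island unequally represented in urine DNA. Patchy methylation could also produce it, and a second region would help in either case. Sporadic signal from incomplete bisulfite conversion is another possibility, in which case combining would add little diagnostic value.

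If combining disappoints or your system differs, compare the fraction of cases that the second assay adds with the fraction of controls it adds. Keep it where the added cases justify the false positives, a rule that works whichever explanation is right.

This behavior holds in first-void and post-exam urine, using nested qPCR with 10 ng per conversion and presence/absence calls. For higher inputs, plasma, tissue or same-strand pairs, treat the overlap as unknown and measure it.

For low-input urine DNA, default to two assays per island, count the island once, and budget for extra false positives.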